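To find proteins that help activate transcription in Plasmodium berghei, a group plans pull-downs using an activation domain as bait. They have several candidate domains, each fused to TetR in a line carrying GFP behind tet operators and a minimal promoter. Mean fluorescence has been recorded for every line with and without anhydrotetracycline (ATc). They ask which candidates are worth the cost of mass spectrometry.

A useful bait must contribute to activation, so begin with where the fluorescence comes from. Write the untreated fusion signal as

F = A + L + T + D,

where A is autofluorescence, L is promoter leak, T is expression caused by bound TetR, and D is the extra expression due to the domain.

ATc releases the whole fusion, ideally leaving A + L. The signal lost is therefore T + D. In P. berghei, T can account for essentially all of that loss, even for a domain that works in a related parasite. Replication only measures the sum more precisely, so the group could spend its budget on an inert bait.

Separating the terms requires a TetR-only line, whose untreated signal is R = A + L + T. Wild type gives W = A. It follows that

D = F − R, and fold activation = (F − W) / (R − W).

An inert domain gives a ratio of one. When R − W approaches zero, use the difference. T has no known mechanism and has been seen with only one reporter design, so its size must be measured locally.

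The subtraction holds only if the other terms match between lines, which dictates the procedure.

1. Make the TetR-only and fusion lines with the same locus, promoters and reporter, using single integrated copies because episome dosage varies.
2. Confirm comparable amounts of the TetR proteins.
3. Run wild type for W, a fusion line without operators to check that activation requires them, and a constitutive reporter for scale.
4. Measure a single stage, such as schizonts selected by DNA content, in the presence and absence of ATc.
5. Compute fold activation from untreated means, and test F against R across independent experiments.
6. Record ATc repression separately as the quality of the switch.

Take forward the domains for which F significantly exceeds R. Those comparable to R have no detectable contribution, and without R the choice of bait remains open.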